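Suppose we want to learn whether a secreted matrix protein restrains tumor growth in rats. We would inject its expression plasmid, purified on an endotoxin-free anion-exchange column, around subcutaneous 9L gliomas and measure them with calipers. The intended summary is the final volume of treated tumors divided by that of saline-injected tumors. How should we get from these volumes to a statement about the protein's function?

Each final volume results from the tumor's own growth, its response to the injected preparation and its response to the encoded protein. Model these as multiplying. If saline tumors reach V, empty-vector tumors reach V × p and construct tumors reach V × p × f, where p belongs to the preparation and f to the protein.

Dividing by saline gives p × f, which equals f only if p is 1. In mice with established B16F10 melanoma, p is below 1: peritumoral empty pcDNA3.1 from the EndoFree kit slows growth while testing under 0.1 EU/ml for endotoxin. Its value in rat glioma remains an open question, so measure it:

**p = empty-vector volume / saline volume**

**f = construct volume / empty-vector volume**

For p to cancel, both plasmids need the same dose and handling. Begin with Triton X-114 extraction for both, because extracted vector has little effect in the mouse model. All solutions must be endotoxin-free.

1. Condition the detergent through three cycles with ten volumes of TE at pH 8.0, each lasting six hours at 4°C and a night at 37°C. Carry the lower layer forward.
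2. Adjust the plasmid to 0.8 mg/ml with TE, and supplement it with pH 5.2 sodium acetate to 0.3 M.
3. Vortex in 0.03 volumes of detergent. Allow 15 minutes on ice, followed by ten at 37°C.
4. Centrifuge at room temperature for two minutes at 400 × g and transfer the upper phase. Repeat from step 3 for three extractions altogether.
5. Precipitate using 0.7 volumes of isopropanol, wash in 70% ethanol, take up in TE and dilute with PBS.

Reserve some unextracted empty vector and estimate p for both versions at equal doses. If the unextracted DNA slows tumors, that alone does not implicate CpG motifs. Base your statement about the protein on f, measured with the extracted pair.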